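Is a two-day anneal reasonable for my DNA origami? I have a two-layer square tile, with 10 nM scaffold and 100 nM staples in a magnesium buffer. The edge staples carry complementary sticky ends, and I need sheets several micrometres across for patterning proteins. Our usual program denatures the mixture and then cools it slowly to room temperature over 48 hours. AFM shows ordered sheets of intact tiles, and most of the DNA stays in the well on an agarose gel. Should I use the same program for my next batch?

Your sticky ends are meant to join the tiles, so assembly is still under way after each tile has folded. Long anneals cause trouble when you want separate monomers, because folding may finish within hours and the remaining warm time seems mainly to let finished objects clump. You want sheets, and slow cooling gives their contacts time to form and correct mistakes. Micrometre-sized sheets should stay in the well, and your AFM images show that the material is ordered. Keep the 48-hour program, and check the new batch by AFM as usual.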